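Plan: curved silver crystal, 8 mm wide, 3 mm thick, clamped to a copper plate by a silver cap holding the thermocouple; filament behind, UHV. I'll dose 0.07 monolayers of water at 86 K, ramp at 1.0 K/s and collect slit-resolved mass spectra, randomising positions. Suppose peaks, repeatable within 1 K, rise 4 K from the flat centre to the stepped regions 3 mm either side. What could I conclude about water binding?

Let's first ask whether the heater and clamp could draw this pattern for us. The filament heats from behind, the copper draws heat away, and the thermocouple reports only one location. To fake the result, both flanks would have to run 4 K colder than the centre. Silver's thermal diffusivity is roughly 2 cm²/s, so heat crosses 3 mm in about 0.05 s, giving a ramp lag of roughly 0.05 K. Sustaining 4 K through this thick crystal would take something like ten watts flowing sideways, far above the few tenths of a watt needed to ramp it. A thermocouple offset would shift all positions together.

We should also remember that the cap and copper collect water. Their desorption could distort a small peak, especially near the edges, but the slit favours the selected patch. A moving peak would need a substantial, position-dependent background, which should usually show as a shoulder or extra area. Without that, it is an unlikely explanation.

We can therefore read the shift as real, with steps modestly stabilising adsorbed water. For a peak around 150 K and an unchanged prefactor, 4 K is about 3% of the desorption barrier, or roughly 1 kJ/mol. Because water forms hydrogen-bonded clusters on silver even at 0.07 monolayers, this is an effective difference for clusters on stepped versus flat regions, and it does not give the binding energy of a lone molecule at a step.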